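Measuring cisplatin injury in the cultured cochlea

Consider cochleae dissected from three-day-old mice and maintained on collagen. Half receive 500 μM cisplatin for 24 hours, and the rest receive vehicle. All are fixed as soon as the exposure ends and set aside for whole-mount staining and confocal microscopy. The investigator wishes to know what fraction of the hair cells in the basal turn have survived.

The customary approach, counting MYO7A-positive cells, can here mistake a nearly complete set of hair cells for nearly total loss. This exposure leaves MYO7A barely detectable in intact cells, probably by inhibiting protein synthesis. Instead, add phalloidin and a nuclear dye, and count every bundle or cuticular plate overlying an intact nucleus, regardless of MYO7A. Report cells per 100 μm against matched controls. Because the evidence is limited, confirm the interpretation in parallel cultures given 24 drug-free hours. Staining should return almost fully while structural counts hold steady.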